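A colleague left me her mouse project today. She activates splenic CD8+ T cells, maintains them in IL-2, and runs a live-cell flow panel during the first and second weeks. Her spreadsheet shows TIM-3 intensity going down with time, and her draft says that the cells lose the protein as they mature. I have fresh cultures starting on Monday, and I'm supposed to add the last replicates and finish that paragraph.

Her panel only tells me about the outside of the cell. Human CD8+ effectors in IL-2 can display less TIM-3 over time while containing more, because much of it sits internally. The evidence for that is narrow, and I don't know whether mice behave similarly. If they do, her sentence could be backwards, and more replicates would simply repeat the error.

I'll therefore prepare paired tubes from each mouse at each age, using a fixable viability dye. Both get saturating anti-mouse TIM-3 on ice before fixation, permeabilization and serum blocking. Only the second gets another round of that antibody, making it my total tube. I need to check that the epitope survives processing. I also need matched fluorescence-minus-one tubes for background and TIM-3-negative cells to reveal nonspecific binding.

For each mouse, I'll divide the late corrected median by the early one, keeping surface and total separate. A whole-cell blot will check the totals. If both decline, her wording stands. If only the surface declines, I'll write that and look for the internal pool by confocal microscopy.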